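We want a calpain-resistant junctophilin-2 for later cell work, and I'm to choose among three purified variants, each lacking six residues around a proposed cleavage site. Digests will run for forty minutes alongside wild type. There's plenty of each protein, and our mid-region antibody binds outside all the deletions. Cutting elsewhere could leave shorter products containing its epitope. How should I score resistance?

The easy score would be the absence of product bands. But success would then be a negative result, for products that may differ from one variant to the next. Any test that sees some products poorly will reward a sample for making those.

A deletion might block the familiar cut while calpain goes on cutting elsewhere. Shorter junctophilin-2 pieces can be faint with a mid-region antibody, and since no one knows why, I can't reason out which ones ours might miss. I could pick a variant that is still being cleaved. A strong wild-type product wouldn't protect me, as it's a different fragment.

Fragments can hold the entire epitope and still be nearly invisible on a denaturing blot, so my score needs support from a method without antibodies. I'll take each variant through tenfold calpain steps, 0.01 to 10 U/ml, and split every digest between a blot and a Coomassie gel. I'll compare each intact band with its own undigested control, and send new stained bands for mass spectrometry. Any that contain the epitope but barely blot will call for another antibody before the cell work. A variant passes only if its intact band persists, without stained products accumulating, at doses that cleave wild type.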